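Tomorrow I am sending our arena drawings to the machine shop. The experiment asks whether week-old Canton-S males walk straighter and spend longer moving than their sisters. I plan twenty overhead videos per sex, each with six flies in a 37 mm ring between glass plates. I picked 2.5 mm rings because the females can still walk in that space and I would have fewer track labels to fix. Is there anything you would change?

Make the rings 3 mm tall for both sexes. Females can walk even at 2 mm, yet that ceiling alters their locomotion around one and a half times as much as males', which contaminates your comparison. Your 2.5 mm is untested. You can skip most label fixing by analysing one mean per single-sex video, after correcting a handful to confirm that the means hold. Analyse the outer 3 mm separately from the centre, where effects can otherwise go unnoticed. The height evidence is narrow, so pilot two heights if you must depart from it.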